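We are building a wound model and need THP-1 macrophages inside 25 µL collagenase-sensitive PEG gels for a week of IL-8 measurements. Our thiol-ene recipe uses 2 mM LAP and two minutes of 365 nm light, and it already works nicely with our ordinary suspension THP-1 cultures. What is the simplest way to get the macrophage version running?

Most people would differentiate on plastic, lift the cells, and reuse the trusted recipe. However, your success with monocytes may not transfer, because macrophages can survive the same polymerization poorly.

Keep casting suspension cells exactly as you do now. Afterward, put the gels in complete RPMI with 200 nM PMA for 72 hours, wash at least twice, and return them to PMA-free medium. Experience across labs is uneven, so verify survival on days 1, 3, and 7, confirm CD11b and CD68 expression, and report IL-8 per living cell.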